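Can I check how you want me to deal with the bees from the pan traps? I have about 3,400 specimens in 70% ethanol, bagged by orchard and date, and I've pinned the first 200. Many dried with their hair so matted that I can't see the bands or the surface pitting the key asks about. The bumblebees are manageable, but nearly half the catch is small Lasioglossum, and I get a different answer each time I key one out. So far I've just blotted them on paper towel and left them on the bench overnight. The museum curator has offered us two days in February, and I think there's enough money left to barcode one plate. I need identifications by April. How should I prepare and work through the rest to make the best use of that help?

Wash and dry the bees before pinning, and save the curator for Lasioglossum.

1. Keeping labels with each batch, shake in warm soapy water for a minute, rinse, dip in 95% ethanol and blot. Blow-dry in a mesh-covered jar until fluffy. Relax and rewash pinned specimens only where necessary.

2. By January, identify the easier genera and sort Lasioglossum by sex and morphospecies.

3. Barcode now, so results arrive before February. Send single legs from 95 specimens, two or three per difficult morphospecies, leaving one well blank.

4. Have the curator check those vouchers first, resolve conflicts and show you the separating characters.

5. Finish against that reference set in March, reporting inseparable ones as species groups.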